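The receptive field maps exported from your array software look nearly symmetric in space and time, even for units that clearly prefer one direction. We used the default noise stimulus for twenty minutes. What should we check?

This may be entirely normal. Noise maps are usually spike-triggered averages, which capture only the linear response, whereas retinal direction selectivity is largely nonlinear. ON and OFF contributions can also cancel, so recording longer may not help.

1. Check that the export retains every time lag and isn't a Gaussian or separable fit, which would erase any tilt. Plot position along the preferred axis against lag.
2. Compare check size and update rate with the cell's preferences. For mouse retina, try 40 to 50 µm bars flickering at 30 Hz, perpendicular to that axis.
3. Confirm stimulus alignment and unit identity. Crisp, biphasic filters in neighboring cells suggest the timing is fine.

If those pass, try spike-triggered covariance, and measure tuning with bars moving in eight directions. In principle, inputs differing in receptive field size, orientation or surround can also create tuning without a tilt. Your maps pool those inputs, so testing this means imaging them individually.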